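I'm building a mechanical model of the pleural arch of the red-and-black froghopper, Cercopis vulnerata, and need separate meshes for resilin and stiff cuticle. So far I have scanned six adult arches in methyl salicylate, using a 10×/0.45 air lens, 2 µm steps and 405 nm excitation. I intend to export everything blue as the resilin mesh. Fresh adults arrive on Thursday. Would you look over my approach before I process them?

Your resilin mesh would probably include stiff cuticle, which also fluoresces blue at 405 nm. Build it from an Acridine Orange signal in Thursday's animals instead.

1. Strip away the muscle and photograph each arch with wide-field ultraviolet light.
2. Incubate overnight in PBS with 1% Triton X-100 and 0.01 mg/ml Acridine Orange.
3. Dehydrate in ethanol and clear as before, making sure on the first arch that the stain remains.
4. Scan resilin at 488 nm, collecting 520–580 nm. Adjust the offset until one of your unstained arches looks dark there.
5. Scan cuticle at 405 nm, collecting 410–465 nm.
6. Make the resilin mesh from stained voxels and the cuticle mesh from whatever blue material is left. Try several thresholds.
7. Enter your slice spacing as about 3.08 µm, which is 2 × 1.54, or refraction will cost you about a third of the volume.

Look for a large resilin body and a smaller ovoid one, with thin cuticle between them. Trust the meshes only if they agree with your photographs, because the dye binds more than resilin.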